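On a Western blot, the total AKT band can fade after many hours with an ATP-competitive inhibitor of this kinase, for unknown reasons. Dividing phosphorylated AKT by that band then exaggerates the rise in phosphorylation, so each is better measured against actin. Any treatment that erodes a reference inflates results expressed relative to it.

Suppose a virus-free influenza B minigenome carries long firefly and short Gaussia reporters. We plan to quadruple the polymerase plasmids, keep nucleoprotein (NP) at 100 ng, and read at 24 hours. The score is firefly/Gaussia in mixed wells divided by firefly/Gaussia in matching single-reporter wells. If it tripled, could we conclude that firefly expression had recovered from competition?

The single-reporter ratio corresponds to total AKT, since it sits in the denominator and is exposed to the treatment. If firefly alone weakens, the score can triple without any recovery.

In the influenza system where this has been examined, extra polymerase without NP lowers expression, particularly of the longer reporter, while improving the score. NP probably becomes scarce. Firefly recovers when both rise together. For this particular set of plasmids, that is a suspicion to test.

Compare baseline, extra NP, extra polymerase and both, at constant total DNA, with reporters alone and together. Divide each raw reading by its own baseline. For an equivalent of actin, use a control expressed independently of the viral polymerase, since Gaussia itself competes and responds. Conclude recovery only if raw firefly rises in the mixed wells.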